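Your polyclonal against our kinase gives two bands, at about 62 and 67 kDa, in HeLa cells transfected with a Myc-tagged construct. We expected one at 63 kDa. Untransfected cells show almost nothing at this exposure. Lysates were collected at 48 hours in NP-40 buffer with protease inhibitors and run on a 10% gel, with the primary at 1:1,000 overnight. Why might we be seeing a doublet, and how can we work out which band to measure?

My best bet is that both bands are your kinase, with the upper one phosphorylated. Overexpressed kinases often autophosphorylate, and 62 kDa is well within sizing error of 63. The nearly blank untransfected lane makes cross-reactivity unlikely.

To test this, treat about 20 µg of lysate with lambda phosphatase and manganese for 30 minutes at 30 °C, without EDTA or phosphatase inhibitors. Run it beside a mock-treated aliquot on an 8% gel, and probe duplicates with our antibody and anti-Myc. If the upper band collapses into the lower, phosphorylation is the answer.

If both persist and only the upper carries Myc, the lower has probably lost its tagged end through cleavage or, with an N-terminal tag, a downstream translation start. Harvest at 24 hours directly into hot SDS sample buffer, which should remove clipping that occurs during lysis. If the doublet remains, sequence the plasmid and check for a retained native start codon. Mass spectrometry of the excised bands is the fallback.

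For total kinase, measure both bands together if they are phosphorylation forms, and report the upper fraction separately if useful. If one is truncated, measure only the full-length band. Add phosphatase inhibitors to future lysates, apart from those for the phosphatase test, since dephosphorylation in NP-40 buffer can change the ratio between preparations.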